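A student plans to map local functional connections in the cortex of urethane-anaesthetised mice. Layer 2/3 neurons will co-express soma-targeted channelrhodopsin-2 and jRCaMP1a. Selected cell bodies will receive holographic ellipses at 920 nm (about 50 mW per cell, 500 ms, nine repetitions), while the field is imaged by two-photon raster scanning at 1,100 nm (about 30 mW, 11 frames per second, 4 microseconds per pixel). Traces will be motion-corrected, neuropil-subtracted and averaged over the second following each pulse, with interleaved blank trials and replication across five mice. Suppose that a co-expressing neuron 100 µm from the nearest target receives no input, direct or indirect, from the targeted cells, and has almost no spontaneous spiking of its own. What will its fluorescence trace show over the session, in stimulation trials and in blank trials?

jRCaMP1a brightens when spikes admit calcium, so this neuron will show transients only if something makes it fire. With synaptic drive excluded, that leaves the two beams.

Two-photon excitation at 920 nm is concentrated around each ellipse. A cell body 100 µm away is well outside that volume, and soma targeting leaves little channel on any processes passing through it. Could the imaging beam excite the cell instead? Channelrhodopsin-2 absorbs very weakly at 1,100 nm, and the 30 mW spot visits each pixel for only 4 microseconds, returning about every 90 ms. Any small current decays between frames and will fall far short of threshold. Fluorescence excited at the targets may add background during the pulse, but this ends with the light, before the analysis window.

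The trace should therefore stay essentially flat at baseline throughout the session, apart from noise and perhaps slight bleaching. The post-pulse ΔF/F will average about zero in both stimulation and blank trials, and the neuron will correctly be scored as unconnected.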